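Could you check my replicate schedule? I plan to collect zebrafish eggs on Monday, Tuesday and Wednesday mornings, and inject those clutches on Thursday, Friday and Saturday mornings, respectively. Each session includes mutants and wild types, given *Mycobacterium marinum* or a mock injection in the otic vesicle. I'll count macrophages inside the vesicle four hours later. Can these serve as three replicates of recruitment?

Whenever a count depends on cells passing into a developing organ, sessions on successive days make me check ages. Access can change as the organ matures, leaving recruited cells uncounted outside. In the ear, this happens at 4 days post fertilization, when macrophages enter less readily and collect around the vesicle, which can conceal a difference between genotypes.

For that to affect you, some larvae would have to reach their fourth day before injection. Your egg collections are staggered along with your sessions, so every clutch is injected at three days, when interior counts work.

Go ahead as scheduled, using the vesicle wall as your boundary. Subtract the mean mock count from the mean infected count for each genotype in each session, and analyse the three clutches as biological replicates.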